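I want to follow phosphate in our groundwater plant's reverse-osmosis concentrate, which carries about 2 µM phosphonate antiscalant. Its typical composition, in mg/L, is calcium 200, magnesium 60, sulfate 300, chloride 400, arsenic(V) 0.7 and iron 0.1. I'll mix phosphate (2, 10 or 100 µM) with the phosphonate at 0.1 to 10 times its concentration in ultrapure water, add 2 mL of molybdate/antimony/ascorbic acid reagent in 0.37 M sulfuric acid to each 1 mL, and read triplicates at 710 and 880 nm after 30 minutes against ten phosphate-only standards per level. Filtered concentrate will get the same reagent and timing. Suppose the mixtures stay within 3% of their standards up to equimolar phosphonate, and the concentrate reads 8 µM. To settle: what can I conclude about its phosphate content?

The arsenic(V) is the decisive entry, because 0.7 mg/L is about 9 µM arsenate. Arsenate forms its own molybdenum blue with this reagent, with a similar spectrum and broadly similar intensity. It develops more slowly than phosphate, but 30 minutes allows a substantial response, so it could supply much or all of the apparent 8 µM.

The ultrapure mixtures leave out the other ions too, but these levels of calcium, magnesium, sulfate and chloride matter little in the acidic reagent, and roughly 2 µM iron is negligible. The 3% agreement shows that 2 µM antiscalant is harmless over the phosphate range tested. It says nothing about arsenate, and good recovery of a phosphate spike would not expose that added signal either.

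I can conclude only that orthophosphate is at most about 8 µM and could be near zero. I will repeat the measurement after reducing arsenate to non-reacting arsenite with a metabisulfite/thiosulfate pretreatment, treating the standards identically and confirming that a 9 µM arsenate control reads as a blank.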